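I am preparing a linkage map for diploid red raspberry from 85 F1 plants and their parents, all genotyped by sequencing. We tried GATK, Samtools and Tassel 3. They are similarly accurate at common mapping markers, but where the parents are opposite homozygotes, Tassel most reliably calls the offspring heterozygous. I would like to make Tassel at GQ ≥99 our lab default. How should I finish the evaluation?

A caller biased toward heterozygotes will shine wherever every offspring is heterozygous. The cost appears at monomorphic sites, which you have not examined. Spurious SNPs there can differ between callers by tenfold or more despite strict GQ, although that estimate rests on limited evidence. Measure it yourself.

Start from each complete call set. Remove off-types, weak samples, repeats and fixed alternative sites, and require about 80% completeness after GQ filtering. Compute each site's observed heterozygosity (Ho) and minor allele frequency (MAF).

Most importantly, total the calls carrying the minor allele where Ho is below 0.2, treating them all as errors. Keep a second total for mappable sites, with Ho of 0.2–0.8. It includes minor-allele homozygotes and inconsistent parents at MAF ≤0.37, and homozygous parents at higher MAF. Above Ho 0.8, separately total homozygous offspring and heterozygous parents.

Repeat over GQ thresholds, plot the first two totals against mappable calls, and choose at equal yield. Whichever caller wins, map with parent-consistent sites near Ho 0.4–0.6, widened slightly for your small family.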